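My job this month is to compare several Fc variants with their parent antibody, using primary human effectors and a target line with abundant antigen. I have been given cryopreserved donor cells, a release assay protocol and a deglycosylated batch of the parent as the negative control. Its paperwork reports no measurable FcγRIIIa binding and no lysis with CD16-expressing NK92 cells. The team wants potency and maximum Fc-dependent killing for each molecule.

A quick analysis that subtracted the deglycosylated wells could understate high-dose killing by up to about 40%. Subtracting their top-dose value everywhere could also push low doses below zero. Primary cells can be much more sensitive than NK92 cells, so this batch may kill, with a curve about 200-fold rightward that starts rising as the parent levels off. I must titrate it like any other weakened variant.

1. I will isolate CD56+ cells, rest them overnight and incubate about five per target for three hours.

2. Within each donor, I will run every antibody at the same tenfold steps from 0.0001 to 1,000 ng/ml, dropping uninformative low doses after a pilot.

3. My baseline will be effectors plus targets without antibody. I will include spontaneous-release and maximum-release wells. To examine Fc independence, I will add F(ab')2 or CD16 blockade, along with antibody-treated targets alone.

4. I will compute 100 × (sample − spontaneous release)/(maximum − spontaneous release), then take baseline lysis off every curve, including the control's.

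5. I will confirm that the parent has both plateaus and that the control falls to baseline at low doses. I can call it silent only where it matches baseline.

6. I will fit four-parameter logistic curves and compare log EC50 differences and maximum lysis ratios within donors. Anything still rising gets reported by top-dose lysis and concentration shift at equal lysis.

7. If the control kills, I will check its purity. Many weak Fc contacts acting together might explain the activity, but that is unproven, and about 0.5% glycosylated material could look similar.

Primary cells may also conceal modest improvements, so I will try any better-binding variant that ties with the parent on the cell line. My expected sizes rest on narrow evidence, and the pilot must show whether they hold for our antibody and targets.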